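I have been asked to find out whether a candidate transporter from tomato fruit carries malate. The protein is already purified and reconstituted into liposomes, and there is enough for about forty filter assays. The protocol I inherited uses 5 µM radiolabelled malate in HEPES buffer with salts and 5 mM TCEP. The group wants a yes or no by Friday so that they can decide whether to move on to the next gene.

A quick run could make us discard a working transporter, because this recipe may give counts barely above empty liposomes. TCEP has three carboxylates on flexible arms, and here it outnumbers malate a thousand to one. It looks too big for a malate site, but two arms might bind while the rest points into solvent. I should warn the group today, and regard any millimolar ingredient with malate's binding groups as an inhibitor until I have cleared it.

I will divide the liposomes among four conditions: no reductant, 0.5 mM TCEP, 5 mM TCEP and 5 mM β-mercaptoethanol. Each needs a protein-free blank and the same final pH, sodium and potassium. I must also count TCEP carried over from purification.

If only high TCEP lowers the initial rate, reduction itself is an unlikely cause, and I will use a condition that matches the reductant-free rate. Rescue by extra malate would support competition. The evidence for this effect comes from one bacterial transporter, so these controls must decide whether it applies to ours.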